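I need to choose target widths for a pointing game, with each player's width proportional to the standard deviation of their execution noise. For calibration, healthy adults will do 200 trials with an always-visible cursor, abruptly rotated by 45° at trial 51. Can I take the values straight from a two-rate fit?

Check the noise model first. Variance grows during adaptation, and a constant-noise fit with equal planning variances yields around 50% more execution variance than a scaled fit, widening your targets.

Set fast planning variance to s² + κ²(m² + P), with shared baseline s², fitted κ, and fast-state mean m and variance P computed from model and schedule only. Plot group-averaged residual variance and lag-one autocovariance in 21-trial moving windows. If both rise at onset, size targets using varying planning noise, trying error scaling too, because the driver remains unidentified.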